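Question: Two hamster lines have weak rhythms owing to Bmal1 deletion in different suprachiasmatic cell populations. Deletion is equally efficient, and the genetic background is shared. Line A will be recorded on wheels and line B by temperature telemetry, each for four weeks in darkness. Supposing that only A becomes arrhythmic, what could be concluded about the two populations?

Model answer: Incomplete deletion in B is the obvious suspicion, but the efficiencies match. More seriously, each group has its own measuring method. Because a weakened oscillation can vanish from one output and linger in another, a difference between methods can pass for a difference between groups. Here A's cells could be declared uniquely essential even if the lines were functionally identical.

No ranking of the populations follows. In mice, a single genotype, Bmal1 deletion in vasopressin neurons, can give both outcomes: weak home-cage rhythms persist, while wheel rhythms mostly disappear after 10–20 days in darkness. Evidence across laboratories is mixed and the mechanism unknown, so hamsters must be tested directly.

Record temperature in both lines, with and without wheels, throughout the four weeks. Compare the fractions rhythmic in equal early and late windows, including the last week. Loss in running alone would suggest an output-specific defect. Loss across readouts only with wheels would implicate wheel access, and loss under both housing conditions would implicate time in darkness.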